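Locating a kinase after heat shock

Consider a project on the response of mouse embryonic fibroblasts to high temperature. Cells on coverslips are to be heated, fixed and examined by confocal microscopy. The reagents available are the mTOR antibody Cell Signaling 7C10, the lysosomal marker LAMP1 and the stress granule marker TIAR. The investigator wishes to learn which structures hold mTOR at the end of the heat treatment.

An immunofluorescence image forms wherever an antibody binds, and that need not be everywhere its target lies. In HeLa cells stressed with arsenite, 7C10 labels late endosomes and lysosomes, yet a different mTOR antibody labels stress granules. One antibody can thus leave a pool unseen, however many markers accompany it. The discrepancy is known for that pair in that system and is not established for heated mouse fibroblasts, so it should be checked directly.

First stain for TIAR. If no granules form, there is no granule pool to overlook. If they do form, assign 7C10 to the lysosomes and obtain an antibody reported to label granule mTOR, for which Santa Cruz sc-1549-R is a likely choice. Heat and fix sister coverslips identically. Since both antibodies are rabbit, apply them to separate coverslips, each with LAMP1 and TIAR. A conclusion resting on granule labeling is sensibly controlled by mTOR knockdown.

Where only one antibody labels a structure, do not declare mTOR absent from it. Report the location as antibody-dependent and name the reagent that showed it.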